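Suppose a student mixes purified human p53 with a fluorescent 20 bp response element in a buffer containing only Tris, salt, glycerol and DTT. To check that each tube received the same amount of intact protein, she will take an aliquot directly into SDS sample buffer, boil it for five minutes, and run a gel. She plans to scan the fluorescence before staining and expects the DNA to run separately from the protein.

Question 1. Under what conditions does a short duplex stay with p53 in an SDS gel?

Answer. It does so when the complex has been mildly fixed, with about 0.025% glutaraldehyde, and run cold without heating. Dye then appears at the tetramer and its multiples. The DNA might be attached or trapped, or the cross-linked protein might remain folded enough to bind it.

Question 2. Could any of those explanations apply to her aliquots?

Answer. No. Her buffer contains no cross-linker, so nothing attaches the DNA or locks protein around it. Boiling in SDS unfolds p53 and destroys its binding surface. This ordinary noncovalent complex releases its probe, just as she expects.

Question 3. How should she run and read the gel?

Answer. She should load equal aliquots beside size markers and a probe-only lane, stopping before the probe runs off. The fluorescence will match free duplex, whether or not it was bound in the tube. She should boil as planned and compare the stained monomer bands for amount and integrity.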